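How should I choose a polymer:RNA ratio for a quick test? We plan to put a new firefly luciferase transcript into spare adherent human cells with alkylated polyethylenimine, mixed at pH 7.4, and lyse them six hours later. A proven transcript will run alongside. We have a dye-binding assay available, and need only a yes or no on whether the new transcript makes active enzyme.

Endogenous activity won't mislead you, as human cells have no firefly luciferase.

The obvious choice is just enough carrier to bind the cargo, and such mixtures can be too lean to remain dispersed. Their clumps probably settle, exaggerating both delivery and toxicity. With your polymer, that can happen despite excellent encapsulation and a strongly positive surface, which matters when ranking formulations or predicting viability.

You are doing neither. Aggregation may well occur, but no amount of extra delivery can make a nonfunctional transcript produce active luciferase, and the proven transcript will show whether delivery worked.

Use the ordinary method, then. Find where dye exclusion levels off, take a ratio a little above that, and treat cells with equal doses of the two transcripts. Read them against untreated wells. Light clearly above background from the new transcript is your yes.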